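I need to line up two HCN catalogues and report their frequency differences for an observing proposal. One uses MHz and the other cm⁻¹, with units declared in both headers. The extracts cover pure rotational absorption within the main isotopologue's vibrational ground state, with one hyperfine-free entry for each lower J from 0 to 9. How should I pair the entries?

Mixed units are the obvious hazard, but both are declared, so multiplying wavenumbers by 29,979.2458 disposes of that.

Matching on quantum numbers does mean relying on supplied descriptions, and a false description can bring two different transitions together. HITRAN2020 has many HCN lines with sound positions and lower states but wrong P/Q/R branches. Their upper J is then wrong, and comparisons show large, spurious offsets.

For that to hurt me, I'd have to depend on a branch letter to choose among possible upper levels. These extracts offer no such choice. The ground vibrational state has a single rotational ladder, and dipole absorption within it always takes J to J + 1. Lower J identifies the transition completely.

I'll do the ordinary join on that quantum number, convert to MHz and subtract. The proposal gets ten differences, each beside the catalogues' quoted uncertainties.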